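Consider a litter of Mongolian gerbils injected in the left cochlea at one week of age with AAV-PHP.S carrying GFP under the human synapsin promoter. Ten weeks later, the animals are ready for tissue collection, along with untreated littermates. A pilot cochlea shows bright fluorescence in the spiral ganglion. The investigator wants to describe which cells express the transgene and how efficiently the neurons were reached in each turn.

The analysis must include inner hair cells (IHCs). Although they lack synapsin, most can express this vector after neonatal injection. Thin mid-modiolar cryosections can conceal this because they cross the hair cell row and catch only a few IHCs per turn.

Instead, cut fixed, decalcified cochleae on a vibratome at 220 µm, perpendicular to the modiolus. For each turn, choose a section showing a row of IHCs together with the neurons that innervate them. Stain for GFP, parvalbumin (neurons) and calretinin (IHCs and some neurons), then clear the tissue and collect 30 µm confocal stacks.

Count total and labelled neurons per ganglion volume, and IHCs per 100 µm of row. An IHC is positive when its signal exceeds the non-neural background mean by more than two standard deviations. Express labelled density as a fraction of both the ear's own total density and that of untreated littermates, since cell loss can flatter the first figure.

The evidence for IHC labelling is limited to gerbils at one titre, so other preparations need their own counts.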